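Period estimation is meant to tell whether a treatment alters a cell's daily clock. With only a few shallow cycles, though, one timing landmark can indicate significant shortening and another significant lengthening, probably because the waveform changes similarly in every replicate.

Simulations of circular peptides can be just as falsely unanimous. Runs of one protocol stick in the same wrong conformation, behind a barrier that other protocols avoid. In each case, repetition preserves the very choice that sways the answer.

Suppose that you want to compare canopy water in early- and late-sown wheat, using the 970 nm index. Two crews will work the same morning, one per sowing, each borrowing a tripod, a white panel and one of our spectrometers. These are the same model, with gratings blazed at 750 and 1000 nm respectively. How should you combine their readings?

Each treatment has its own device, whose bias will recur in every replicate. The grating, like the landmark or simulation protocol, goes untested, and either sowing could look convincingly but falsely wetter.

White referencing does not guarantee equal indices from different optics. Fortunately, you need only a common scale, without deciding which unit is right. Have both crews first measure the same wet and dry plots simultaneously, sharing a panel and matching height, view and smoothing. Adjust one unit by the mean paired difference, or by Deming regression if differences change with wetness. Test the adjustment on unused plots, and include its uncertainty when comparing sowings.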